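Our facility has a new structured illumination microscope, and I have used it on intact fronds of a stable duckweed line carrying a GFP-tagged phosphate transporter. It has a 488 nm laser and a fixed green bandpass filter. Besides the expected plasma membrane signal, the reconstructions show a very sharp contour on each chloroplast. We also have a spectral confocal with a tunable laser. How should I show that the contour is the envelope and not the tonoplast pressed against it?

There is a third candidate, which is light from the chloroplast itself. Its autofluorescence can pass a GFP filter and appear along the edge, however distant chlorophyll's main peak seems. Structured illumination sharpens whatever passes that filter, so a finer contour is no more likely to be GFP. I would proceed in this order.

1. Grow untransformed fronds alongside your line. Image them with the same power, exposure, gain, reconstruction and display scaling. Contours in these fronds are background. Support for this artifact is qualitative and comes from protoplasts, so check its size in your tissue.
2. Put most of your effort into identifying the emitter. On the spectral confocal, take a GFP reference from plasma membrane clear of chloroplasts and a background reference from untransformed chloroplasts. Unmix both kinds of frond, and ask whether your line's contours contain GFP above the control level. If you can borrow a lifetime system, compare green-channel decay at the contour, plasma membrane and chloroplast interior. GFP is normally near 2–3 ns and background is usually faster, but trust your internal references.
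3. Sweep the laser and detection window to maximize GFP relative to chloroplast light, then reimage. You could begin at 482 nm and collect 525–542 nm. Make the before and after images on that same confocal so that a change of instrument cannot explain the difference.
4. Watch the plasma membrane. If it stays bright while the contour drops out, count the contour as autofluorescence. Do likewise if the contour has no GFP signature.
5. If GFP is confirmed, address the tonoplast question with markers or immunogold, considering the intervening cytosol as well. Avoid relying on envelope proteomics, where tonoplast and plasma membrane are possible contaminants.

For the present, claim only the plasma membrane, label the contour as possible autofluorescence and infer nothing about chloroplast phosphate uptake. A negative result would still allow a little envelope protein below detection.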